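An RNA chemist would naturally assume that gel purification only sorts molecules. Yet I read that RNA with a propargyl tag at adenosine's N3 position enters the procedure 38 daltons heavier than untagged RNA and leaves only 28 heavier, probably because the tagged ring opens and sheds a fragment.

Membrane proteins have their own version. Warming them in harsh detergent is meant only to dissolve and unfold them, but can clump them into a sharp gel band that passes for a sugar-bearing form. Both procedures manufacture a new species while supposedly doing something else.

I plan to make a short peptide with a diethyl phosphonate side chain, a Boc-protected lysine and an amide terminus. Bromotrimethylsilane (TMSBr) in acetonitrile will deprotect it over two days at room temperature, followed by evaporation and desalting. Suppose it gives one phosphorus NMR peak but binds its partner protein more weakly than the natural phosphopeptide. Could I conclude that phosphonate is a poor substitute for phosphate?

I too am trusting a reactive treatment to make only the changes I want. Deprotection is my gel or detergent, and lysine is my vulnerable site. Each diester releases two equivalents of ethyl bromide, which can alkylate the emerging amine even at room temperature. Omitting base is no guarantee, since this dry mixture may not keep it protonated. N-ethyl peptide could hide under the same phosphorus peak, and I might blame phosphonate for a damaged lysine.

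So I couldn't conclude that. Unlike the protein chemist, I have a by-product to trap. I'll include both 3-mercaptopropyl silica and triethylamine, starting with three to four equivalents of thiol and six of base, before adding about five of TMSBr at 0 °C. The precedent is in piperidines, so I'll try a small portion first. Before measuring binding, I'll look for material 28 daltons too heavy, and use NMR after desalting to distinguish N-ethyl from leftover O-ethyl.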